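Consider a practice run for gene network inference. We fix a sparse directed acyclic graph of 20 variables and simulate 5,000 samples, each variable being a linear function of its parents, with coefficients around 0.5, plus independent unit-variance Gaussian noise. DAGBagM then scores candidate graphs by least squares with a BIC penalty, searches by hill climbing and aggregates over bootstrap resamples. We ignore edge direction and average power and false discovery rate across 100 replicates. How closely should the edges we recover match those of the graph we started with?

We should recover the edges very closely, with average power near 1 and a low false discovery rate, though an occasional extra edge will appear.

The simulation matches the scoring model. Our relationships are linear, the errors are independent and Gaussian, and there are no hidden variables, so least squares with a BIC penalty is an appropriate score. We also have ample data. With 5,000 samples, a coefficient has a standard error of roughly 1/√5,000, or 0.014, putting an effect of 0.5 about 35 standard errors from zero. Including a true edge typically improves the fit score by around a thousand, against a penalty of only ln(5,000), or about 8.5. An unnecessary edge clears that penalty by chance roughly 0.4% of the time, which amounts to about one false edge or fewer per graph among the 190 possible pairs.

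We might wonder about direction, since different directed graphs can fit Gaussian data equally well under this score. However, these equivalent graphs connect exactly the same pairs of variables, so the ambiguity costs us nothing when we ignore the arrows. Hill climbing can also settle on a local optimum with a few compensating edges, but our graph is small and sparse, and bootstrap aggregation tends to discard edges that appear inconsistently.

Across the 100 replicates, we therefore expect to find nearly every true connection, with few spurious additions.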